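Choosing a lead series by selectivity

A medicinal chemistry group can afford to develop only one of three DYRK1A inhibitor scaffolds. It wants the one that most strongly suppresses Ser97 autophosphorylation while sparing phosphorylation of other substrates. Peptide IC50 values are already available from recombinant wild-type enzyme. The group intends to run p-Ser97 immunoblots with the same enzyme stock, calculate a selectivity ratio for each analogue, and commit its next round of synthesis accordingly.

The ratio is meaningful only if Ser97 becomes phosphorylated during the assay. This event occurs once during folding, so the mature stock cannot report it, even after dephosphorylation. Peptide data are no substitute, since they can understate the potency of a compound selective for the folding intermediate by a hundredfold or more.

The decisive step is to produce an activation-loop phosphomimetic, Y319E or Y319D, at 6 °C. Low temperature postpones Ser97 phosphorylation, and the acidic residue stands in for an apparently necessary phosphotyrosine. Wild type made at this temperature does not respond at Ser97, and acidic replacements of Tyr321 aggregate.

Clone the mutant into a cold-shock vector with N-terminal GST and C-terminal Twin-Strep tags. Induce E. coli with 1 mM IPTG for 24 hours at 6 °C. Purify in the cold over Strep-Tactin followed by glutathione resin, leaving the kinase bound and omitting phosphatase. Establish that ATP raises p-Ser97 in the mutant alone and that its peptide activity resembles that of wild type.

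Each 100 µl reaction contains 0.5 pmol kinase in 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP. Working at 37 °C, add compound (1% DMSO) for 30 minutes, BSA to 0.1 mg/ml for 30 more, and 100 µM ATP for two hours. Using 1 mM ATP can mask inhibition. Elute with SDS-urea buffer and probe for p-Ser97, phosphotyrosine and total kinase.

Relative activity equals (compound − no ATP)/(vehicle − no ATP). Obtain the Ser97 IC50 from a four-parameter logistic fit, then divide the peptide IC50, measured at matching ATP, by it. A large ratio with preserved tyrosine phosphorylation favours a scaffold, whereas similar potency across all three readouts indicates conventional inhibition.

Because the mutant is probably an incomplete model, commit to synthesis only after confirmation on wild type, with compound present before cell-free translation or cellular induction.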